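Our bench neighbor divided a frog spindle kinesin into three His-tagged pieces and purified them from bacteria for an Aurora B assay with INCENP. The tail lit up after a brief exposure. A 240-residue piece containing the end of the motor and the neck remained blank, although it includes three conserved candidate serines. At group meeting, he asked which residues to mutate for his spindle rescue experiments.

Most people would mutate the tail first and forget the blank piece. That rewards good behavior in bacteria, which need not track importance in the spindle. The motor piece may be misfolded, hiding serines that would label in a smaller construct.

He should subclone about 120 residues surrounding those serines, cutting within motor loops, and assay both lengths together. Reproducible, kinase-dependent labeling of either puts the serines on his mutant list, even if the tail is far brighter, though they still need verification in native kinesin. Only negative results from short, soluble versions justify provisionally leaving them out.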